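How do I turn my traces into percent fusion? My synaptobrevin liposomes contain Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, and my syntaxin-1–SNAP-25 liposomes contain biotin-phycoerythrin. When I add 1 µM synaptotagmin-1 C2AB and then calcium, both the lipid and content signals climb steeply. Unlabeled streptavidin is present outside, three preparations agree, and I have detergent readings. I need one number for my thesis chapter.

The usual approach is to divide each plateau by its detergent value, but that assumes the signal would be the same whichever population carried the probes. With C2AB and calcium, both signals can be strong in your arrangement and much weaker in reverse. Replicates repeat this bias, and external streptavidin only guards against leakage.

Make a second pair, with 1.5 mol% of each lipid dye and the Cy5-streptavidin in the syntaxin-1–SNAP-25 liposomes, and biotin-phycoerythrin in the synaptobrevin liposomes. Remake your original pair alongside it. Check that corresponding batches match in lipid concentration, protein incorporation, size and probe spectra with and without detergent. Then run both orientations side by side across independent preparations, and report them separately.

If they differ beyond preparation variability, your chapter should quote neither value, nor their average, as the extent of fusion. Dye transfer without fusion and repeated fusion by a subset of liposomes are plausible but unproven causes. If they agree, a fusion interpretation is supported, though you must still calibrate both signals before giving a percentage.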